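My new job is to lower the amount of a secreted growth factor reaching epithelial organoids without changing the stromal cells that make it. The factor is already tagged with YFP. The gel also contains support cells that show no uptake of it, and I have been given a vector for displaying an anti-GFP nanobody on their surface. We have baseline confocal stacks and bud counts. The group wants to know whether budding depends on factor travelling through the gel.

I need to see capture before I trust a bud count. The nanobody should recognise YFP, but a compatible tag is no guarantee. In worms, this kind of trap collects Wnt and misses EGL-17. If mine failed silently, normal budding would tempt me to dismiss diffusion.

I will therefore image support cells near the source, with and without the vector, and subtract autofluorescence. If no ligand accumulates, I will identify the receptor isoform that binds this factor and express it in those cells with a separately translated membrane marker. I am borrowing that approach from worms, so I must repeat the capture check in our cultures.

Next I will quantify YFP within target cell outlines, matching organoids for stage and distance from the producers, and compare independent cultures with a Mann–Whitney test. I will also examine the support cells, because the receptor could signal or bind other factors.

Only then will I interpret budding. Depletion will probably be partial, so some organoids may bud normally on what remains.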